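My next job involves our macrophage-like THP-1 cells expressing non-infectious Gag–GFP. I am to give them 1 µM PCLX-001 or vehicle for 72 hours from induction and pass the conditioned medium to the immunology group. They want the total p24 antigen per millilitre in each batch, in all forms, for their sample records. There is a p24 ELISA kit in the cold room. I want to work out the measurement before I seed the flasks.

This drug and these cells make me stop to consider what the number will mean. In this kind of engineered, protease-deficient line, PCLX-001 can roughly triple supernatant p24 while particle release drops below detection. If I were being asked about budding, I would have to pellet through sucrose and blot for Gag.

But the request is for total antigen in all forms. Soluble and particle-associated p24 both belong in that total, however they left the cells. ELISA on whole supernatant measures what they want, and keeping only a pellet would throw part of it away.

So I'll run the ordinary assay.

1. I'll seed matched flasks with equal volumes of medium and keep some unused medium as a blank.
2. At 72 hours, I'll collect each supernatant and clear it at 3,000 g for 10 minutes to remove cells and debris.
3. I'll mix each cleared batch and sample it, so that my aliquot represents what the immunologists receive.
4. I'll add the kit's lysis reagent to the aliquots, making antigen inside particles accessible along with the free antigen.
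5. I'll prepare several dilutions of each. The treated medium may well read higher, and I want both conditions within the standard curve.
6. I'll run samples, blanks and standards in duplicate on the same plate, with matching diluent and the kit's usual incubations and washes.
7. I'll subtract the blank, interpolate the wells that are in range and multiply by the full dilution factor. Anything above the top standard gets diluted further and rerun.

A higher value in the treated batch will simply mean that it contains more p24 antigen, which is what their records should say. I'll label the column "total extracellular p24 per ml" and send the ELISA values with the medium.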